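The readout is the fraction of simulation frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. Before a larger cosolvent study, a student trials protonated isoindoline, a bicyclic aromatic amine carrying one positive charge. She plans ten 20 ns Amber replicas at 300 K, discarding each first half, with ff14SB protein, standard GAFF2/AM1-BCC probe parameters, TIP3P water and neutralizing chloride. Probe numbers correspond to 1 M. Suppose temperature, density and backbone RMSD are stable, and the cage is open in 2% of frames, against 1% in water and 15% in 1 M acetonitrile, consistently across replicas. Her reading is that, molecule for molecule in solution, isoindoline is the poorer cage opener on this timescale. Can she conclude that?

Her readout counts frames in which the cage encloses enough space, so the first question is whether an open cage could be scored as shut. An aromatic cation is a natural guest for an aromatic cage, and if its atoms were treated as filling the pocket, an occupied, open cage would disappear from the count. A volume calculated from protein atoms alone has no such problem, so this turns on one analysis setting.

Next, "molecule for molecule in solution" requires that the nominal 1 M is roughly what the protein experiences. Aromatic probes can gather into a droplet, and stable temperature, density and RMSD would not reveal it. So it matters whether one positive charge is enough to keep these rings apart. Neutralizing the box adds about 1 M chloride, which cuts the screening length to roughly 0.3 nm, less than the width of the probe. Neighbours start only about 1.2 nm apart and will meet many times during the discarded 10 ns. Stacks could therefore form in every replica, while acetonitrile stays mixed.

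Screening makes this possible, but no such estimate says what the force field will actually do. That is a finding from simulation experiments, on limited evidence: protonated isoindoline near 1 M with GAFF2 and TIP3P tends to stack enough to spoil even mixing. How much free probe remains is poorly characterized, so her 2% could reflect weak opening, scarce monomer or both.

She cannot yet rank the two molecule for molecule. She should measure cluster sizes and ring-centre radial distributions in the trial trajectories, looking for persistent stacks at about 3.5–6 Å. If they appear, she should rerun with an uncharged dummy atom at each aromatic ring centre, interacting only with other dummies, using Rmin = 12 Å and ε = 0.0001 kcal/mol. The opening fractions become comparable once the probes are dispersed.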